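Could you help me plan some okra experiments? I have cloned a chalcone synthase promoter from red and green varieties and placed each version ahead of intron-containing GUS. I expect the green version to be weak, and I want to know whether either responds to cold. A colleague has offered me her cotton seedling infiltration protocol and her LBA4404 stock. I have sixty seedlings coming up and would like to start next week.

A transient GUS reading reflects delivery and the plant's reaction to infection as well as promoter strength. In upland cotton cotyledons, LBA4404 offers roughly ten times the signal of GV3101 and four times that of EHA105, but also the strongest wound response. Those estimates are tentative, and in some species LBA4404 barely works, so copying your colleague could make your green allele look silent.

1. Put the red allele and a promoterless control into all three strains.
2. Start with OD600 0.8–1.0 in half-strength MS (pH 5.8), 3% sucrose and 165 µM acetosyringone. Degas, then add 0.01% Tween 20. Leave out Silwet L-77, which increases wound transcription.
3. Measure background-subtracted GUS in at least three seedlings each. Also compare an okra wound marker with untreated plants by qRT-PCR.
4. Check the green allele on days three to five in the promising strains.
5. Because infection could mask cold regulation, run both alleles in the gentlest strain that detects them clearly. In cotton, EHA105 with Tween is the compromise, but let your okra results decide.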